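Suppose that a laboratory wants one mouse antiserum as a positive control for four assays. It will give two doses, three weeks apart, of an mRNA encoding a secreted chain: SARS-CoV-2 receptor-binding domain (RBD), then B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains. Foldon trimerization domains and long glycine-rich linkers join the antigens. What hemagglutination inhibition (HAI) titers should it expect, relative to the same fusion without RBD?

Begin by noting that four proteins are being made as one, so only the first starts with a free end. A domain that folds well alone may fold less well when tethered behind another. Spacers give it room, but cannot give that end back, and antibodies that depend on its shape may suffer.

Here the RBD takes the front position from B HA. Which antigens object to this has to be learned by experiment, and in mice B/Victoria HA does, even with foldons on both sides. It may need a free, correctly processed N-terminus, though that explanation is untested. Expect lower B titers, probably lower H3 titers too, and little change against H1. The evidence covers one B strain and supports no general fold change. The serum could therefore be a weak control in two of its four assays.

The laboratory should place B HA directly after the signal peptide and add the new antigen at the C-terminus, giving B, H3, H1, RBD. The foldons and linkers can stay. This order preserves all three HAI responses, with similar RBD-binding antibody. Before collecting a large serum stock, confirm full-length secretion and measure HAI against each strain alongside mice given the fusion without RBD.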